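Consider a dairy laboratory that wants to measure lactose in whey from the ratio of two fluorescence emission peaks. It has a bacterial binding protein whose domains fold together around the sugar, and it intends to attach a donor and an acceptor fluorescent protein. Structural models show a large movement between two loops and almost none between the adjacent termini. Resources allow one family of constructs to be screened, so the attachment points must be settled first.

Terminal fusion is the better first choice. Bulky insertions can impair folding or closure, even at sites that tolerate dyes, whereas adjacent termini can report binding, probably through fluorophore rotation. Build donor–linker–intact binder–linker–acceptor, and test every pairing of native and circularly permuted fluorophores. Record spectra at low and high lactose, retaining clones whose two peaks change reproducibly in opposite directions. This layout can yield more hits, although direct comparisons are scarce. If it yields none, or the termini are needed for function, try exposed loops away from the pocket.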